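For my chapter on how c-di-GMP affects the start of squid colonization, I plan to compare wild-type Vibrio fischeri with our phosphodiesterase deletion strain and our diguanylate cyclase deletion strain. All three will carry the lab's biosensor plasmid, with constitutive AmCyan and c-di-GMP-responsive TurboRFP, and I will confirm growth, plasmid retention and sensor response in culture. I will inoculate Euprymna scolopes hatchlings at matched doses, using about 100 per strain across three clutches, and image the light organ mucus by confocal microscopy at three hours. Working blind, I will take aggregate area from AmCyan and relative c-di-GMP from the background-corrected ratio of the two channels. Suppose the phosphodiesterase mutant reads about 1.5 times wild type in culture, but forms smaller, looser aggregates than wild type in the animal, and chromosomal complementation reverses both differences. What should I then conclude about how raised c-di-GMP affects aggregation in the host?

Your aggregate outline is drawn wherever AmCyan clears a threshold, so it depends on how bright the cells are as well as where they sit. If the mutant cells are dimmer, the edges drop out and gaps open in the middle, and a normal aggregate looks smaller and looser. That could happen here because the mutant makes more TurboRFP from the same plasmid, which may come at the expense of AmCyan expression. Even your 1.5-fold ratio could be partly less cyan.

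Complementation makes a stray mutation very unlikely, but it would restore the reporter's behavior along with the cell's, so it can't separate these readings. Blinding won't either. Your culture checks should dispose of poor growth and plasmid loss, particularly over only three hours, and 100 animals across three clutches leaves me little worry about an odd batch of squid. But could the sensor change what the cells do, as well as how they look? The plasmid is the same in every strain, yet its load is unequal, because more c-di-GMP means more TurboRFP. Induction in mucus might exceed the 1.5-fold seen in culture, and normal growth in a flask does not show that those cells can still aggregate in an animal. There is a risk that the reporter itself loosens the mutant's aggregates, and no better way of outlining them would correct that.

I would draw no conclusion yet about raised c-di-GMP. Inoculate separate animals with the same strains, including the complement, carrying only constitutive GFP, and take your aggregate sizes from those. That also removes the worry about dim cyan. If the mutant still forms smaller, looser aggregates, you have evidence that losing the enzyme impairs aggregation. If they are normal or larger, the defect depended on the sensor, and you should not trust that strain's ratios in the host either.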